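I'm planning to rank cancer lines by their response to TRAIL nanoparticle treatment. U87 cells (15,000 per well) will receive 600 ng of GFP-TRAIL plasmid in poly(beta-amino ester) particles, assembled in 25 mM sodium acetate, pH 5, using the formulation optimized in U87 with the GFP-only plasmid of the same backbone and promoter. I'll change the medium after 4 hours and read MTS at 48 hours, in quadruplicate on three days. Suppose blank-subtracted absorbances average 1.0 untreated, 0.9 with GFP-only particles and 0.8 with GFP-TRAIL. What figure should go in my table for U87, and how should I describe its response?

The comparison that isolates TRAIL is against the GFP-only particles, since those already cost you 10% of the signal through polymer, buffer and transfection stress. That gives 0.8/0.9, or about 89%. Using untreated cells would give a 20% reduction and credit TRAIL with the vehicle's effect.

Could the small effect just mean that a formulation optimized with GFP delivers the fusion plasmid badly? Delivery would have to fall substantially to disguise a strong response. These particles assemble by charge, largely regardless of sequence, and TRAIL adds under a kilobase to the same backbone and promoter. At equal DNA mass, that means roughly 10–15% fewer copies, which is too little to explain it. The fusion may express less well than GFP, but that is part of the treatment you are ranking.

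The other risk comes when comparing lines. A formulation tuned in U87 may transfect others quite differently, so your ranking will combine delivery, expression and TRAIL sensitivity. That is appropriate for response to these nanoparticles, although it wouldn't establish intrinsic TRAIL resistance.

I would enter 89% relative viability by MTS, or an 11% TRAIL-specific reduction, normalized to GFP-only particles, with the spread of the three daily ratios. List the 10% particle effect separately. Describe U87 as weakly responsive, or largely resistant, to this treatment at 600 ng and 48 hours, and normalize every other line to its own GFP-only control.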